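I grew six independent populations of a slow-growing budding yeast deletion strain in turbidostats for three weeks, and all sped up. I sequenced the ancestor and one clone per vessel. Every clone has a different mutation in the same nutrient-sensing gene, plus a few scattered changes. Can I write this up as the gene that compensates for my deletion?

You cannot tell yet, because turbidostats also select faster growth in healthy yeast. Your gene may reflect adaptation to the vessel or medium. Evolve independent wild-type populations under matching conditions, then sequence their clones and ancestor. Subtract ancestral variants and treat genes hit in both backgrounds as probable culture adaptations. Now group the deletion-specific changes by pathway, since those scattered hits may converge on the real compensation. A few controls can miss a shared target, so check your gene in extra wild-type lines, and rebuild candidates in both ancestors before claiming suppression.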